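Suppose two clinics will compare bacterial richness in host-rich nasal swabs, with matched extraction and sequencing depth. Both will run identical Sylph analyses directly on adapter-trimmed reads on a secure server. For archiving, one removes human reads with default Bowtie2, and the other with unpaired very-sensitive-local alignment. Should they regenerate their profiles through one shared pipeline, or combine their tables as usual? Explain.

Model answer: The sites discard unwanted data by different rules, which often makes counts incomparable. Anything detected on slender evidence can disappear when a harsher rule removes some of it.

For that to happen, however, the discarding must come before the counting. When Sylph receives nasal reads filtered by unpaired very-sensitive-local alignment, it can find about two-thirds fewer species than after default filtering, with little change in composition. This probably reflects lost bacterial reads, fewer false calls from human reads, or both. The second clinic's patients would then seem to carry poorer communities.

Here Sylph receives the trimmed reads directly, and host removal touches only the archive copies. Filter stringency is a major determinant of richness in filtered reads, but it cannot affect profiles made upstream of it. The clinics should combine their tables as usual and proceed with the comparison.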